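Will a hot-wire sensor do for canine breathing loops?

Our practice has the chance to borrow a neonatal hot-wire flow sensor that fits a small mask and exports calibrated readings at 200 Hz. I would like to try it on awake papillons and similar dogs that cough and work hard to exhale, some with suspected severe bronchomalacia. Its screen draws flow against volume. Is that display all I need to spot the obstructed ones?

Best answer: You need the export too. Small dogs with severe bronchomalacia and expiratory effort produce a quick burst followed by prolonged weak flow, without scooping or flattening. Whatever the sensor, a volume axis compresses that tail because it carries little air.

Plot flow and remaining volume against time. Divide the interval between flow dropping under 25% of peak and end expiration by expiratory time. Also calculate volume-time area as a percentage of tidal volume times expiratory time. Affected dogs have higher fractions and smaller areas. Report both beside every loop, and use bronchoscopy for diagnosis.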